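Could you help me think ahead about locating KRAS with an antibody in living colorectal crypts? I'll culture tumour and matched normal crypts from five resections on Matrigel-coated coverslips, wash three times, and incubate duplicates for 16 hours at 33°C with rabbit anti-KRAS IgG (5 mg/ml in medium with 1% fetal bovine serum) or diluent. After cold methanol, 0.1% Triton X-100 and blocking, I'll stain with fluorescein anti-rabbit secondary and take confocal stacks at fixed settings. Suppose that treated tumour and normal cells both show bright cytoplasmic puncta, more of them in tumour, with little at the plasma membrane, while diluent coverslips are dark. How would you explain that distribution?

Let's follow the antibody. We put roughly 33 μM IgG outside living cells, while KRAS faces the cytosol, mainly on the inner plasma membrane. IgG cannot readily cross that membrane, but sixteen hours of pinocytosis at this concentration will load endosomes and lysosomes. There it is still separated from KRAS, and is recycled, degraded or retained, with very little escaping.

We then fix and permeabilise, and the secondary finds retained rabbit IgG whatever its specificity. Dark diluent coverslips exclude autofluorescence and secondary background, but cannot test uptake because they received no rabbit IgG.

Could the tumour excess still mean more KRAS? Greater macropinocytosis, slower degradation or better access to poorly polarised cells would each produce it. For KRAS binding to dominate, escaped antibody would have to outshine the much larger vesicular pool, and we would expect some membrane outline.

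So we are most likely seeing endocytosed IgG, with greater accumulation in tumour cells, and cannot infer where KRAS sits. We should run nonimmune rabbit IgG at 5 mg/ml, expecting similar puncta, and check overlap with fluorescent dextran or LAMP1. To locate KRAS, we should fix first and stain with a knockout-validated antibody.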